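Filming airway cilia is meant to reveal whether a chemical harms them. Yet beat frequency and moving area can both look respectable at doses that kill most of the tissue, possibly because debris keeps moving. Both are calculated from the same flickering pixels. Whenever two results pass through one fallible step, a single fault can produce their agreement.

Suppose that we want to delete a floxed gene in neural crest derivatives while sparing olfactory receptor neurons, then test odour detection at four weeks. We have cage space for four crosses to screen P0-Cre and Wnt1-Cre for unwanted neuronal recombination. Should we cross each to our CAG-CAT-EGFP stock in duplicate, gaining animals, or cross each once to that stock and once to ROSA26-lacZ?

In the first design, every answer comes through one reporter, as both ciliary numbers come through one video. Extra animals would repeat any blind spot, and we could approve a driver that also acts in the neuronal lineage.

CAG-CAT-EGFP can leave postnatal receptor neurons unlabelled with either driver while marking their neighbours, whereas P0-Cre with ROSA26-lacZ labels a subset. Results differ between labs, so take the second design and check our stocks.

1. Stain both reporters with antibodies alongside the neuronal marker OMP, setting thresholds on Cre-negative tissue.
2. Before accepting a negative, cross that reporter to a germline Cre. Nearly all OMP-positive cells should be labelled at four weeks.
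3. Confirm that it also recombines at the stage when the driver acts.
4. If the reporters disagree, sort the unlabelled neurons and test for the recombined allele by genomic PCR.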